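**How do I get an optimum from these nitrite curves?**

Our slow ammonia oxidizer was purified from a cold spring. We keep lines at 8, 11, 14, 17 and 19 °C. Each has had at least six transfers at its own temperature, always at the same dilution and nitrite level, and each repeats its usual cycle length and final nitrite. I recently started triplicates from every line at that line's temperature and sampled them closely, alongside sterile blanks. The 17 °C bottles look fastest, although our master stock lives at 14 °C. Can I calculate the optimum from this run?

A hasty estimate can put the optimum too high when bottles have just been moved from a cooler stock. A cold-adapted ammonia oxidizer may grow quickly for its first few doublings in the warmth, then slow over successive transfers. That is why newly shifted cultures need at least three passages before their rates are trusted.

Your bottles, however, came from lines with six or more transfers at their test temperatures and repeatable cycle lengths and yields. They have already shown that they sustain their pace. Go ahead with the ordinary analysis of this run.

1. Check the sterile blanks for changes in nitrite, and check bottle volumes for evaporation. This matters most for the slowest bottles, where a small drift could be mistaken for activity.
2. Plot ln(nitrite) against time separately for every bottle. Include the day-zero measurement, which reflects the nitrite carried over with the inoculum.
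3. Select the straight, exponential portion of each plot, leaving out any lag and the plateau. Fit a line to it. With time in days, its slope is the specific rate per day, and ln(2) divided by that slope is the doubling time.
4. Calculate the mean and standard deviation of the three slopes at each temperature. Tabulate final nitrite beside them so readers can see how far oxidation went.
5. Plot mean rate against temperature and take the highest as the optimum. If 17 °C clearly leads, report 17 °C as the best of the temperatures tested. If replicate scatter prevents you from separating it from a neighbor, report that range.

In your methods, give the transfer history and say that rates were inferred from nitrite. Since the 19 °C line also grows steadily, you have not located the upper growth limit. For the optimum, you need no additional passages.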